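Layered molybdenum disulfide coatings are meant to make porous membranes into finer filters. A fresh coating that has never been dried can lift in storage water, however, probably because it sits too loosely on its support. Subsequent measurements then include bare patches.

Printed gene-delivery arrays should give each island of cells a single construct. Rinsing at seeding can spoil that assignment, possibly by moving vector or cells between islands. In either case, the sample being analysed no longer matches the sample as prepared.

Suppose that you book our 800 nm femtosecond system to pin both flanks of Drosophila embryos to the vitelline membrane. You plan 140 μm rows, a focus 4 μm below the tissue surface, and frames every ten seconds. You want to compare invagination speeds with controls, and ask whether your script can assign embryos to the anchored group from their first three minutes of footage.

That label would record an attachment before its hardest test. Your rows, like the coating and the printed islands, may shift later, here through tissue traction. Lateral ectoderm hardly moves during early furrow formation, so weak anchors would pass. Released embryos would then raise the anchored group's mean speed and conceal the effect of restraint.

Correct the depth before writing the script. At 1,030 nm, focusing 2–5 μm into the tissue gives anchors that eventually let go, while focusing at the epithelium–membrane interface holds through invagination. We suspect the same at 800 nm, so reserve a calibration session and begin at the interface, following it along each row. Have the script examine kymographs of both sides throughout invagination, and treat each row as anchored only until it resumes ventral movement.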